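What does a band's position really prove? Guanine-rich DNA can fold alone or assemble from several strands, and on a native gel we expect the assemblies to lag. But certain one-stranded folds lag too, because of how their loops lie. Call everything in that zone an assembly, and you overcount. Any method that sorts along one axis can put different things in one bin.

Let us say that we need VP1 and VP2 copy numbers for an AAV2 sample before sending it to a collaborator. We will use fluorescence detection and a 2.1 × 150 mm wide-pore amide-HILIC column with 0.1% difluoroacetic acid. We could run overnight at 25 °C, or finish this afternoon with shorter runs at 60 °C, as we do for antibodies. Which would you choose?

Our one axis is time, and everything within a pair of integration marks will receive one name. Think of the VP2 interval as the slow zone of that gel, and trailing VP1 as the single strand hiding there. VP2 is overcounted, VP1 is undercounted, and our collaborator may receive their ranking backwards.

With the DNA, you need other methods to settle the matter. Here we can improve the separation itself, because these proteins happen to resolve better cool. At 60 °C, their apparent ratio can drop by about half, although you see three peaks and excellent repeatability.

Take the overnight option at 25 °C. After loading at 85% acetonitrile, try a gradient from 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Look for VP3, then VP1, then VP2, and calculate copies once the last two are separated nearly to baseline.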